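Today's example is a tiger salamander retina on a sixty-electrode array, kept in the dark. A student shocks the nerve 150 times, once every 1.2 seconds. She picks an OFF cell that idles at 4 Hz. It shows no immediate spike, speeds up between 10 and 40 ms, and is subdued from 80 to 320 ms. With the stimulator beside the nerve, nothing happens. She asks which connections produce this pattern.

Her question already assumes that connections produce all of it. What has she actually shown? The effect needs the nerve, and this cell did not fire antidromically. Both facts would also hold if stimulating the nerve had briefly made the cell itself easier to fire. Today, she can claim only that the acceleration depends on nerve stimulation.

To go further, she should keep this cell, perfuse 100 µM meclofenamic acid to close gap junctions, and repeat her shocks, comparing each window with baseline on its own. The likely outcome is that the late window returns to baseline while the early one stays high. The drug has then demonstrably acted, and the acceleration has outlasted it.

She should also try 100 µM picrotoxin with 1 µM strychnine, separately. Slowing that yields to both treatments implicates coupled inhibitory amacrine cells.

For the acceleration, intrinsic excitability is a reasonable but thinly supported candidate. She must repeat this in more cells like hers, and admit that leftover coupling, excitatory synapses and efferent axons are still in play.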